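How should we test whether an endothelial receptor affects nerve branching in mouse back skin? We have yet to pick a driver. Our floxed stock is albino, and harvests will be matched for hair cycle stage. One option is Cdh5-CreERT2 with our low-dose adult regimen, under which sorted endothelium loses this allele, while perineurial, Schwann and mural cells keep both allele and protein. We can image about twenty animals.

Best answer: Nerve remodeling over the hair cycle would be most people's concern, but your matching covers it.

What catches my eye is naming a cell type from a promoter, since other cells using that promoter can contribute unnoticed. Skin perineurium, the covering of nerve bundles, expresses Cdh5 and can be recombined by this line. Receptor loss there can alter branching, which usually makes a separating driver necessary.

That explanation requires the covering to lose the gene, though. With your allele and regimen it demonstrably keeps it, as do the other candidates.

Use Cdh5-CreERT2 at that age and dose. Split your animals between mutants and tamoxifen-treated controls, count branch points blind, and interpret a difference as endothelial.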